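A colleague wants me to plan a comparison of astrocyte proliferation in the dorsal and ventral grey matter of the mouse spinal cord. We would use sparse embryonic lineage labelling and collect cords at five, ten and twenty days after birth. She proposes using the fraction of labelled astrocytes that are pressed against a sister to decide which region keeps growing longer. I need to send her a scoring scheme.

The detail that stands out is that "keeps growing longer" depends on the oldest samples, where leftover pairs would mislead us most. In mouse cortex, sister doublets hold around a fifth of embryonically labelled protoplasmic astrocytes from day 4 through day 21, even as division subsides. I can't assume the same of spinal cord, but I should test for it.

I'll define doublets as sisters closer than one mean nuclear size and record that cutoff. We'll dose with EdU repeatedly over the last 48 hours, since a lone injection leaves divisions unlabelled, and use each pup's intestine as a positive control. I'll score paired and single astrocytes at every age, in both regions and at any depths we compare.

For pairs to qualify, most must be positive, well above single cells, and their frequency must follow overall labelling. That addresses their usefulness, leaving open why any linger.

If they qualify, I'll accept them as a rough proxy in those conditions alone. If not, I'll compare regions by EdU or Ki67 and list doublets only as arrangement.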